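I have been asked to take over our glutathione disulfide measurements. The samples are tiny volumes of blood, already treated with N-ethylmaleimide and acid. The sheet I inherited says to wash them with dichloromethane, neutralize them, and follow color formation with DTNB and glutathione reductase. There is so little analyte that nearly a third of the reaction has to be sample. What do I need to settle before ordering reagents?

I need to consider what the wash leaves behind. N-ethylmaleimide inhibits the reductase and must go, but dichloromethane will itself roughly halve my rate, probably by dissolving in the sample. Chloroform or ethyl acetate would be worse. Washing my standards too would correct the concentrations without recovering any sensitivity. So I will order 1-octanol, which hardly enters water, and extract three times with five volumes, discarding the top layer each time. That should keep about 95% of the rate without evaporation. I will check a processed standard against one in buffer.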